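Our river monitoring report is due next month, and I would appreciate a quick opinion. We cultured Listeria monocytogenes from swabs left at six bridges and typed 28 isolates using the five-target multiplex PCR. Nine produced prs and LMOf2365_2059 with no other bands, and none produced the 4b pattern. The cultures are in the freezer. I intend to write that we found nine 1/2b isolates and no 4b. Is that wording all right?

That sentence could declare 4b absent while it sits in your freezer. Those two bands also arise in ST782, a 4b clone missing LMOf2365_1900, and in 1/2a strains that lost lmo0737 and gained LMOf2365_2059. Both occur in surface water, and rerunning the PCR cannot reveal either. Sequence the nine and cluster their core genomes with references of known serotype, identifying the clone as well as the lineage. Alternatively, send them for full O and H serology. Until then, write "PCR profile IIb, serotype unconfirmed" and drop the claim about 4b.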